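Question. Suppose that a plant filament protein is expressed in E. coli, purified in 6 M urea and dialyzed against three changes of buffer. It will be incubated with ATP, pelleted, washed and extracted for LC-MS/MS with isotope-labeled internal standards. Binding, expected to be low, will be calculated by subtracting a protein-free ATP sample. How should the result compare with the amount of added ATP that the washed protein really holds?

Model answer. Ion suppression is the obvious concern, but the labeled standards correct for it.

More troublesome is that everything remaining after a wash is assumed to have arrived by one route. When a second route feeds the same signal, the first gets too much credit. Microbiologists face this when they count all bacterial protein shielded from an external protease as injected into host cells, although engulfed bacteria may supply much of it.

Here the second route is co-purification, which a protein-free sample cannot reproduce. The result may therefore be too high, and a nonbinder could look like a poor binder.

Protein from E. coli can still contain ATP and ADP after 6 M urea and thorough dialysis, probably acquired in the cell. The evidence is thin and the amounts are traces, so this filament needs its own measurement. Incubate, pellet, wash and extract a portion that never receives ATP. Subtract a buffer blank and divide by recovered monomer to obtain baseline occupancy. Report total occupancy, baseline and their difference, accepting a gain only if it exceeds replicate uncertainty.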